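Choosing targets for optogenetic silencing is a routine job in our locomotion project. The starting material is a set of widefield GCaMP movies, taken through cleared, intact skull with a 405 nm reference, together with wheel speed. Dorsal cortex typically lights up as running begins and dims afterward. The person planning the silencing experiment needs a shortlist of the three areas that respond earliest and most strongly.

1. Hold the ranking until you have GFP-only recordings matched for skull preparation, expression pattern, optics and behavior. Blood absorption alone can produce quick brightening and slow dimming here, so a raw shortlist could reflect vessels.

2. Apply one pipeline to both groups, with ΔF/F = (F − F0)/F0 and a pre-run baseline F0. Include the 405 nm correction, which needs testing because that wavelength is absorbed differently and reaches different depths.

3. Compare onset-aligned traces area by area at similar speeds. Early or late deflections in corrected GFP reveal leftover artifact, which can distort both amplitude and latency.

4. Rank areas on GCaMP minus GFP, bootstrapping mice and then onsets. Keep only clear excesses and treat close ranks as ties, because differences in brightness and background make the subtraction approximate.

5. Prefer glass skull replacements for new animals, since they largely eliminate the fast artifact. Retain controls, since the slow one persists.

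6. Verify the chosen areas with electrophysiology or two-photon imaging of somata, because the whole silencing experiment depends on them.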